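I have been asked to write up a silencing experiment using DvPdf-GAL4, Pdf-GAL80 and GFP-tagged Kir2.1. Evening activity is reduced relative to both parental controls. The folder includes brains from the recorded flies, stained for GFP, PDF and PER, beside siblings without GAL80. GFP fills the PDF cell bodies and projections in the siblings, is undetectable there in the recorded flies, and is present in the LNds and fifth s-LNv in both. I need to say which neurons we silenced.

Most people would simply subtract the PDF neurons from the driver's pattern, and here that is right. Subtraction fails when a cell makes too little GAL80 for its GAL4, the likely reason PDF-positive s-LNvs keep expressing this driver with one Cry-GAL80 copy despite containing CRY. But these flies carry Pdf-GAL80, and the tagged channel itself is missing from independently identified PDF cells and their fibres in the very animals recorded. Nothing suggests escape. I will report silencing of the driver's PDF-negative cells, including the LNds and fifth s-LNv, and proceed with the write-up.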